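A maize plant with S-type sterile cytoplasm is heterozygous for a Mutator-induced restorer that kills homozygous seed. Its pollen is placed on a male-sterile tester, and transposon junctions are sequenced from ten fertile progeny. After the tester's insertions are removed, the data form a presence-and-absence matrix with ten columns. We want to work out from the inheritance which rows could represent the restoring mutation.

The natural first move is to demand ten presences, since every successful pollen grain carried a restorer. However, it need not have carried the same one.

Half the grains inherit the original. Suppose a fraction u of the others gain a new restorer. With equal pollen success, the noncarrier fraction among progeny is e = (u/2)/(1/2 + u/2) = u/(1 + u). Because u sums over many genes exposed to an active transposon, it can be appreciable.

For independent events, the number of absences X is binomial:

P(X ≤ k) = Σ C(10, j) e^j (1 − e)^(10 − j), summed from j = 0 to k.

Choose the smallest k giving more than about 95%. Taking e = 0.05 for illustration, k = 0, 1 and 2 give about 60%, 91% and 99%. Therefore keep every row with at least eight presences. An unlinked heterozygous insertion passes with probability 56/1024, about 5%.

Since e is poorly established, refine it by genotyping more progeny. Cross PCR-verified noncarriers to CMS-S heterozygous carriers. Normal ears reveal a separate restorer and spare the candidate, while half-defective ears weigh against it.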